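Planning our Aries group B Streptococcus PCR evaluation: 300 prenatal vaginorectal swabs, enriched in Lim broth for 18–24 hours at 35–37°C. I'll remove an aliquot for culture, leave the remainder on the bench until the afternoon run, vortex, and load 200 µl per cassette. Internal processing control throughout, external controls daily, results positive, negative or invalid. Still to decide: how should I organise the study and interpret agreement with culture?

Both methods sample the same enriched broth, so the comparison is properly paired. The one handling difference is that the PCR portion waits on the bench. Could a weak positive fade in that time? Overnight enrichment usually takes even a light inoculum to millions of organisms per ml or more, far above the detection limit. GBS survives a few hours in broth at room temperature easily, and PCR detects DNA from dead cells too. Losing a positive would take destruction of nearly all the target, which will not happen between morning and afternoon. The bench step can stay.

Enrol consecutive specimens, mix each broth before taking the culture aliquot, and subculture to blood agar. Read plates at 24 and 48 hours, identifying suspect colonies, including non-haemolytic ones, without knowledge of the PCR result. Accept runs only when the external controls pass. A negative needs a valid internal control. Repeat invalids once from the same broth and report the initial and final invalid rates separately.

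At roughly 20–25% carriage, 300 swabs should yield 60–75 culture positives. If PCR detected 57 of 60, positive agreement would be 95%, with a 95% confidence interval of roughly 86–98%. Acceptance limits should be set beforehand with that precision in mind.

Some PCR-positive, culture-negative pairs are expected, because enterococci can overgrow GBS and non-haemolytic colonies are easily missed. PCR-negative, culture-positive pairs should be rare. Investigate both kinds by repeat subculture and a second molecular assay, keeping those findings separate from the primary table.

The plan is therefore a blinded, paired comparison with the afternoon run as scheduled. Report a two-by-two table, with positive agreement as the fraction of culture positives that are PCR-positive and negative agreement as the fraction of culture negatives that are PCR-negative, each with its confidence interval.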